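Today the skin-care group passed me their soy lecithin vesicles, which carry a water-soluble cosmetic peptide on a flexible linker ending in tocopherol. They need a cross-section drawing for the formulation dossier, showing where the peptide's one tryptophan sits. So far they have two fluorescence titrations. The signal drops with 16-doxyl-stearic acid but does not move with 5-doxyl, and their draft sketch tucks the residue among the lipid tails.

The silent 5-doxyl probe bothers me, because a residue among the tails would normally respond to both. The 16-doxyl label is mobile enough to snorkel to the interface, so the sketch could be 1–2 nm too deep. I won't extract a depth from these titrations. Snorkeling is only the probable explanation and doesn't fully account for the flat curve, so I'll check by EPR that both probes entered the vesicles.

My main question is whether water reaches the residue. I'll titrate acrylamide into samples with and without vesicles, exciting at 290 nm. Plotting unquenched over quenched intensity against acrylamide concentration gives Ksv through I₀/I = 1 + Ksv[Q]. Burial should cut that slope sharply, while a surface residue may keep roughly 60% or more. I'll run untagged peptide alongside, since the slope can fall by about a third without any binding.

Then I'll overlay blank-subtracted emission spectra. A brighter, bluer band with vesicles would suggest burial. A peak near 350 nm, steady brightness or a red shift would favor exposure. The conjugate may aggregate in buffer, with tocopherol covering the tryptophan, so anchoring could even uncover it.

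Peptide floating free would also look exposed, so I need separate proof of attachment. I'll label vesicles with di-8-ANEPPS and follow R, the 455/525 nm excitation ratio at 670 nm emission, as peptide concentration [P] rises. Fitting R/R₀ = 1 + A[P]/(Kd + [P]), with R₀ measured before adding peptide, gives the limiting fractional change A and apparent dissociation constant Kd.

If it binds and remains accessible, I'll draw tocopherol in the bilayer and tryptophan at or just above the headgroups. A buried drawing requires strong protection plus matching spectra. Experience with this behavior is limited to one family of PEG-linked peptides in POPC, so my lecithin measurements must decide. Meanwhile, the caption will read, "Surface placement is a working model; depth was not determined."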